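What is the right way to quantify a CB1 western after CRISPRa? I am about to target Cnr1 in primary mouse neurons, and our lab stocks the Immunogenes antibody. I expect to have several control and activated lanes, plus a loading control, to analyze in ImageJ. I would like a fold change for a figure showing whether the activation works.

Give every band its own box and its own fold change. With that antibody, expect a prominent band around 33 kDa that stays much the same and a lighter one around 45 kDa that goes up about two to five times. Boxing only the prominent one hides the activation, and one big box waters it down. The two might be differently glycosylated or spliced CB1, but nobody knows why just one responds.

This doesn't come out the same in all labs, so check yours. Make sure the transcript is up, then load a twofold dilution series of each condition. Use only measurements where halving the load halves that band's signal, taking separate exposures if needed.

In your spreadsheet, divide each band by the loading control and scale it so that the same band averages 1 in controls. Plot both, with their masses.

If nothing goes up, switch antibodies before blaming the CRISPRa. If the upper band alone goes up, back it with the Cayman antibody or an agonist response assay, and lead your figure with it.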